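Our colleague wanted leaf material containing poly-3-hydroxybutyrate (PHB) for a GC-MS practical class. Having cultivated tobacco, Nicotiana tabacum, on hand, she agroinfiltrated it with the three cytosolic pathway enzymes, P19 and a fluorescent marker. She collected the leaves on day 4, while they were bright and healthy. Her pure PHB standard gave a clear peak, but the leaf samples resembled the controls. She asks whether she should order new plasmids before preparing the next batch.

She should change the schedule before replacing anything. Cytosolic PHB accumulates slowly, and in Nicotiana benthamiana a working pathway can give no detectable polymer at days 3–5, just when reporters are brightest. Her blank samples therefore say little about the plasmids. The following schedule comes from that species, so she should pilot it in tobacco before the class depends on it.

1. On day 0, bring the pathway and P19 strains to the same OD600, either 0.5 or 1.0, and mix equally. Infiltrate mature leaves of four- to five-week-old plants, allowing about ten biological replicates. Include pathway-free controls and mark every patch.
2. On day 5, infiltrate the same patches again, controls included, with identical mixtures from fresh cultures.
3. Wait until day 13, even though fluorescence fades. Record any damage, then weigh and freeze about 100 mg per sample.
4. Grind the tissue and wash it once in methanol and twice in ethanol, each for one hour at 55°C.
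5. Add 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. Heat for four hours at 100°C in suitable sealed tubes in a fume hood.
6. Cool, add 4 mL of 0.9 M sodium chloride and silylate a portion of the lower phase.
7. Monitor m/z 189 for the PHB derivative and 203 for the internal standard, calibrating their ratio against pure PHB.
8. Accept the batch only if it exceeds both the controls and the quantification limit.

Steps 2 and 3 matter most. Their separate contributions are unknown, so she should keep both unless her own pilot shows that less will do. Harvesting early to spare the leaves risks another empty batch. A blank immunoblot on day 13 would not show failure either, because polymer can remain after the enzymes become undetectable.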